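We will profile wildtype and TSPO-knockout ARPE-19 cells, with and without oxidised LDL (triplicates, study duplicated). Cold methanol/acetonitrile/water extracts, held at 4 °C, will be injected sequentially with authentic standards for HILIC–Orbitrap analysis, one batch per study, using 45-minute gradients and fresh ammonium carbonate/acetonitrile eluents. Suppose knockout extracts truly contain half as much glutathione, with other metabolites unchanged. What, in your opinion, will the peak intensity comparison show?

Let's start with the clock. We have four conditions in triplicate, so twelve injections at 45 minutes take nine hours, or somewhat longer with standards. If we run the groups in blocks, any instrument drift lines up with genotype. To erase a true halving, though, the response would have to double between blocks. With fresh eluents and an equilibrated column, we'd roughly expect 10–20% drift over a batch this short. That could nudge our ratio or create small apparent differences elsewhere, but it would not hide a twofold change.

Next we ask whether glutathione survives the wait, since its thiol can oxidise to the disulphide. Our extracts are cold and largely organic, with enzymes precipitated, and they meet the alkaline eluent only during the run. We might lose a little, but we would need to lose about half of it selectively from the wildtype samples to cancel the difference, which is unlikely over these hours.

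Could electrospray distort the ratio? With other metabolites unchanged, ion suppression should be similar between genotypes. Glutathione is abundant, so some flattening of the response is possible, but that would usually compress the difference only modestly.

We should therefore see the glutathione peak, identified against its authentic standard, at roughly half the wildtype intensity in knockout extracts, with and without oxidised LDL and in both studies. The other metabolites should stay near a ratio of one, within ordinary analytical scatter.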